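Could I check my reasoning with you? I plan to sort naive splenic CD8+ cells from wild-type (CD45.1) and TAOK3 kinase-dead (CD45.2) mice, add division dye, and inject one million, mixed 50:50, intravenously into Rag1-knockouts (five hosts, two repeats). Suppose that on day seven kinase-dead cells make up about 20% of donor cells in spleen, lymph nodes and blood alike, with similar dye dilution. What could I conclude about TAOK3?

I start with equal numbers sharing one host and end at one to four, so where did the missing kinase-dead cells go? After injection they pass through the lungs and liver, circulate and enter lymphoid tissue. If entry were defective, I would expect them to accumulate in blood or spleen relative to nodes, yet all three agree. Trapping elsewhere would have to selectively hold back about three-quarters of them for a week while leaving the remainder normally distributed. That seems unlikely for sorted naive cells.

Next they divide. A fourfold gap needs about two fewer divisions, which the dye should reveal provided it remains resolvable. Dead cells are cleared and take their dye with them, so loss can leave similar profiles among survivors.

Finally I count them. The hosts are probably CD45.2 too, but gating on TCR-positive CD8 cells excludes host cells, and contamination would hide the deficit anyway.

I would conclude that TAOK3 kinase activity is needed cell-intrinsically to maintain naive-derived CD8 cells in lymphopenic hosts, most likely by supporting survival, with little effect on survivors' proliferation. This does not identify when they die or which survival signal fails.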